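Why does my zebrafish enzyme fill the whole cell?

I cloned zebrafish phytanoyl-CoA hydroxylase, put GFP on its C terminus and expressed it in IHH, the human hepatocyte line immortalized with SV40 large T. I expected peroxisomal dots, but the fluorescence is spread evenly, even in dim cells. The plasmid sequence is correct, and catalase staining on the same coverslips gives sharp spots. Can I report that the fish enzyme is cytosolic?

Counterstaining for catalase is the standard control, but it tests only import by peroxisomal targeting signal 1 (PTS1). This hydroxylase is a PTS2 protein, and IHH lacks the PTS2 receptor, PEX7. Even the human enzyme would stay cytosolic there.

Repeat the transfection in HepG2 or control skin fibroblasts before concluding anything. In each host, stain for both catalase and thiolase, and give a separate well PTS2-GFP. Judge your fusion only where all three form dots.

The evidence for IHH rests on a single stock, so check yours. Expect diffuse thiolase, and expect the reporter to form puncta three days after co-transfection with PEX7, but not with its co-receptor PEX5L.

Change hosts for any functional follow-up as well. IHH has normal-looking β-oxidation but very little phytanic acid α-oxidation or plasmalogen. Either replacement suits α-oxidation. For ether lipids, choose fibroblasts, because HepG2 can be very low in plasmalogens and must first be measured against them.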